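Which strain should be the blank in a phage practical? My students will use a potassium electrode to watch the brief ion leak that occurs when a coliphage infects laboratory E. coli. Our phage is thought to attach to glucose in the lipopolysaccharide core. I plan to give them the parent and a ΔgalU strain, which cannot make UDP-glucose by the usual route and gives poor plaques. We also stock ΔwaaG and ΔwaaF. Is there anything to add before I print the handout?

Try ΔwaaG and ΔwaaF on the electrode before choosing. WaaG attaches the first core glucose and WaaF acts earlier, so deleting either prevents attachment. GalU only supplies the precursor, and supply deletions can be leaky. With about a million lipopolysaccharide molecules per cell, a small remainder could offer plenty of docking sites.

This matters with colicin N, where ΔgalU loses potassium almost like wild type while both transferase mutants stay flat. Growth tests make ΔgalU and ΔwaaG look alike, and they can also miss real efflux defects. Your phage may behave differently, but poor plaques cannot settle that.

Run all four strains with and without phage, at the class dose and duration, at least three times independently. Zero each trace at addition, subtract untreated drift and divide the initial slope by the parent's. Use as your blank a transferase mutant that matches its own untreated trace, preferably one that also gives no plaques. If ΔgalU responds while ΔwaaG does not, examine its lipopolysaccharide before telling students that glucose is unnecessary.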